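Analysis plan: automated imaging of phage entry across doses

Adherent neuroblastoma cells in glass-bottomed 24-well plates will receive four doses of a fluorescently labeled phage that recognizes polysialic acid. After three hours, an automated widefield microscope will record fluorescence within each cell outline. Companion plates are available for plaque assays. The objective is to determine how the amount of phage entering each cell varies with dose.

A cell outline includes particles on the membrane, so the analysis depends chiefly on removing these before imaging. We will displace them with excess soluble receptor. Acid may leave phage behind and distort the cells we need to outline. Proteases give only partial inactivation, and an inactivated particle may still fluoresce.

**Preparation.** All wells will receive two rinses of culture medium, followed by three successive five-minute incubations in fresh medium with 1 mg/mL polysialic acid, supplied as colominic acid sodium salt (37 °C, 5% CO₂). Five PBS rinses will remove the released phage.

**Imaging outcome.** Imaging wells will then be fixed with 4% paraformaldehyde. We will plot fluorescence per cell, less the phage-free background, against dose.

**Infectious outcome.** Companion cells will be briefly trypsinized, collected in tubes at 400 × g for four minutes, and rinsed twice in PBS. Pellets will stand for one hour at room temperature in 0.5 mL of lysis buffer (2% sodium deoxycholate, 10 mM Tris-HCl, 2 mM EDTA, pH 8.0), with ten seconds of vortexing at either end. Each dose in each run will include matched cells that undergo everything except lysis. Their titer will be subtracted from the lysate titer.

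**Acceptance criteria.** Support for this approach comes from a single phage and cell line, and the case against acid is qualitative. We will therefore require normal morphology, loss of membrane signal with retention of vesicles, and background readings from cells loaded at 4 °C and then stripped. The phage must also keep its titer for an hour in lysis buffer. Unless unlysed counts are minor relative to lysed counts, we will repeat the run with more competitor or additional incubations.

**Interpretation.** Entry may continue during the fifteen minutes of competition. Plaques miss particles inactivated after entry, so they will not be reported as cumulative uptake.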